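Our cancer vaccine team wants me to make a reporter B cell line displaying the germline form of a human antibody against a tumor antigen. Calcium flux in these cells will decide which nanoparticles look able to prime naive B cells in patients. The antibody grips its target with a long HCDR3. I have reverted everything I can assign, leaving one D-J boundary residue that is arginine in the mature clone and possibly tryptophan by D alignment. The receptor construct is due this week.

This cell line has to resemble precursors that many patients have. Alignment only points to one person's joining event, and retaining arginine could make feeble particles look active. I need deep naive repertoires from several healthy donors. In their long HCDR3s, I will find the same D-J junction, identically spaced, with this site as a wildcard. After collapsing clonotypes within each donor, I will install whichever of the twenty residues leads, even if signaling drops. Its value for predicting priming is unproven, so successful particles must also face receptors with other natural junctions.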